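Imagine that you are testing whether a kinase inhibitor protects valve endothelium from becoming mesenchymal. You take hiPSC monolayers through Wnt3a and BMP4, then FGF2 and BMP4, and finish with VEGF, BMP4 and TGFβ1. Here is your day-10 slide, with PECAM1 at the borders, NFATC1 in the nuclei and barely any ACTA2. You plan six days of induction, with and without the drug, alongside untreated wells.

What does this slide tell you about those untreated wells six days from now? It tells you very little. Two of your specification factors, BMP4 and TGFβ1, promote the very transition you are studying. That is probably why such cells can look this good and then lose their endothelial markers without any induction. Your baseline moves toward your induced wells, and the window for seeing protection closes.

So leave those two out. For these progenitors, E6 with 100 nanograms per milliliter of VEGF, from day 4 to day 10, is enough. Keep your controls at that full dose afterwards. To induce, swap VEGF for FGF2 at 100 and TGFβ1 at 50 nanograms per milliliter.

Then judge the controls on day 16, against day-10 cells. They should still be cobblestones with PECAM1 and nuclear NFATC1, and transcripts such as POSTN should not have jumped. The evidence comes from one cell line, and labs disagree, with some cultures lasting several passages before drifting. Stain your own untreated cells over time before you spend any drug.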